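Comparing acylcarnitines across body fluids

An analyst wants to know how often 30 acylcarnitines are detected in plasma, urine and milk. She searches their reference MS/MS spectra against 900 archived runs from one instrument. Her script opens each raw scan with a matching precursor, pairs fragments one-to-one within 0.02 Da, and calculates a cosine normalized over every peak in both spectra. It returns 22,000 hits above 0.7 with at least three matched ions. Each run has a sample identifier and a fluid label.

Dismissing these counts as inflated search output would discard properly scored matches. That concern belongs to fast indexed tools such as FASST, which compare simplified spectra and can overlook peaks that contradict a match. Their hits need rescoring against the original scans before anyone counts them. Here, the script already reads raw scans and includes every peak in the denominator. Repeating the calculation would return the same numbers.

The analyst should therefore join the fluid labels directly. For each compound, she collapses repeated hits from one sample into a single detection, then divides the positive samples by all samples of that fluid. The figure legend should say that samples were counted. Borderline mirror plots help her judge whether the cutoffs suit these compounds.

The ordinary limits of spectral matching still apply. Isomeric acylcarnitines may fragment alike, and searching the references against established libraries will expose some of that ambiguity. Any identity central to the conclusions needs a standard run under identical conditions. A compound with no match may still be present but poorly recorded.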